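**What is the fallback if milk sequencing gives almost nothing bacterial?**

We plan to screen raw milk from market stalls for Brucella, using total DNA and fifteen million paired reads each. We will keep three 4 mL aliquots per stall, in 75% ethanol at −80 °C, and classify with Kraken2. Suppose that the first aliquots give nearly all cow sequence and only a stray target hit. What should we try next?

**Best answer**

Look at which options your preservation step appears to have closed. People often equate killing a specimen with destroying everything useful in it, although a measurement may rest on one resilient part. Nematodes briefly scalded at 95 °C die, but fluorescent proteins fastened to their membranes generally stay bright and in place.

In your tubes, what must persist is enough protection for bacterial DNA to escape a nuclease while host DNA is removed. Assume that it has gone, and you will either buy more cow reads or call contaminated milk negative.

Try selective host lysis on the second aliquots. Ethanol storage does not exclude it, and HostZERO can make Brucella detectable at about 20–30 cells/mL. The explanation is unknown and the evidence narrow, so include unspiked milk and milk spiked before preservation, each with and without depletion.

Centrifuge at 16,000 × g, discard every drop of supernatant and resuspend in 200 µL of PBS. Finish depletion before bead beating, and expect little DNA. Run kit blanks, because a jump in Pseudomonadaceae may be contamination. Stay with the method if BLAST-confirmed target reads per million increase and stand clearly above the unspiked level.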